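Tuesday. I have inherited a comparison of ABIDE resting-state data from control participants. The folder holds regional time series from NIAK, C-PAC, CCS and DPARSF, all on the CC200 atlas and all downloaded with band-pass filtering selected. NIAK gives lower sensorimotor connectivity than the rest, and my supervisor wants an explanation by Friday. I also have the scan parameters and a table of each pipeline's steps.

I am tempted to pick a culprit from the table, but it only tells me what was supposed to run. ABIDE's "filtered" NIAK series duplicate its unfiltered ones, while the other three really are band-passed. I need to see whether that holds for my copies.

First I'll fetch the unfiltered variants and take each person's maximum absolute difference between variants, pipeline by pipeline. Zero means the option did nothing. To learn whether duplicates are both filtered or both unfiltered, I'll plot spectra using each site's repetition time and look for strong attenuation above 0.1 Hz. The low end won't settle it, because drift removal also cuts power there.

Then I'll apply one filter to all the unfiltered series, convert correlations with z = arctanh(r), and recompute the within-person sensorimotor gaps. The change estimates the mismatch's share. I expect a few hundredths in z, though that guide rests on one release, so a large gap should mostly survive.

Friday's report will lead with that share. Motion regression and registration remain guesses until I vary them separately.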